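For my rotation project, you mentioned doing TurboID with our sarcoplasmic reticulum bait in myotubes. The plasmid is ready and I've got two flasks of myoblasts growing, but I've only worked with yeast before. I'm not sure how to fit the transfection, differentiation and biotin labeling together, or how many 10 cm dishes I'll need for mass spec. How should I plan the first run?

Transfect the myoblasts, differentiate for four to five days, and add biotin just before harvest. I'd do a six-well pilot first, because plasmid expression fades and can end up mostly in unfused cells. Assuming these are C2C12s:

1. Grow them in DMEM with 10 to 20% FBS, splitting every two days before 70% confluence, since crowded stocks lose the ability to fuse. Freeze some now.
2. Seed about 200,000 cells per gelatin-coated well. At about 80% confluence, transfect with 2.5 µg DNA using Lipofectamine 3000 or similar. Include untransfected cells and a TurboID control facing the same side of the SR membrane as your bait.
3. Next day, near confluence, switch to DMEM with 2% horse serum. Feed daily and gently, as myotubes detach easily.
4. Once you see long, multinucleated tubes, try 50 µM biotin for 10, 30 and 120 minutes, plus a no-biotin well. Stop on ice and wash five times with cold PBS, because free biotin competes for the beads.
5. Lyse in RIPA with protease inhibitors, then blot for the bait and with streptavidin-HRP, blocking in BSA because milk contains biotin. Bands near 75 and 130 kDa are normal endogenous carboxylases. Choose the shortest labeling that gives a clear smear above background.
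6. Stain parallel coverslips for the bait, biotin and an SR marker such as SERCA to check that labeling is in the right place, and in myotubes.

For mass spec, budget two or three 10 cm dishes per sample, with about 15 µg DNA each, aiming for 2 to 3 mg protein. Three independent replicates of the bait and both controls makes 18 to 27 dishes, which you can adjust from the pilot yield. Ask the facility how they want the beads washed, and allow four to five weeks overall.

If the signal is weak or mostly in unfused cells, make a stable lentiviral pool, ideally inducible, before scaling up. That adds two to three weeks.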